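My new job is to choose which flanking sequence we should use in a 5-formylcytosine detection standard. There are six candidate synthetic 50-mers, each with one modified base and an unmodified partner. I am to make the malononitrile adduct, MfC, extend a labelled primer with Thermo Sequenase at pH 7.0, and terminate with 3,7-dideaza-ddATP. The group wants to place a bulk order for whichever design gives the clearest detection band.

A band at the adduct collects two kinds of strand: those ended by the analogue and those left behind by a paused enzyme. Thermo Sequenase inserts both A and G opposite MfC, and ordinary A makes it pause. If I simply pick the darkest band, I could be ordering the design that stalls most. Extra dATP, tempting for a base that reads as T, would feed that route.

I'll therefore use 37.5 µM dATP and 150 µM dGTP throughout, keeping dCTP and dTTP at 75 µM each. Some pausing survives this change, so every candidate needs two matched reactions, one with 112.5 µM analogue and one with no terminator. I'll express the band at the adduct as a fraction of its lane's total signal and compare the pair. The unmodified partners will show any stops unrelated to MfC. Should the analogue also give bands at template T, I'll reduce it and rerun the set.

The order goes to the design whose analogue band stands furthest above its own terminator-free background.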